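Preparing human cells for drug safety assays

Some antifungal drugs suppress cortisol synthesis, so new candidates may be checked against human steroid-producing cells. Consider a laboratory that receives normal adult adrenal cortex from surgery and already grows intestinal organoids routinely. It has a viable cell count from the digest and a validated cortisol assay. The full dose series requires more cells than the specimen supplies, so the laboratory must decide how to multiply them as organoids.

Seed about 30,000 cells per low-adhesion 24-well plate well, in organoid medium containing WNT3A, R-spondin1, EGF and FGFs. Add no matrix. Adult adrenocortical cells divide only to a limited extent and form organoids by gathering together, which gel probably obstructs. In the Matrigel domes used for intestine, they tend to grow adherently, and most are lost at passaging. Schedule dosing by passage three, after which expansion drops sharply. This guidance rests on limited evidence, so if an assay requires matrix, first compare recovery after passaging using spare cells.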